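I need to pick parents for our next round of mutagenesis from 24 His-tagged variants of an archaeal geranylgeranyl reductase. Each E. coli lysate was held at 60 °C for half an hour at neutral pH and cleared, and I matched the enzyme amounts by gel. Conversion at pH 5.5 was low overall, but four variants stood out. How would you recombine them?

Redo the ranking before recombining anything. Heat-enriched preparations of this reductase can largely precipitate at pH 5.5, after your gel has matched them, so the winners may simply have stayed dissolved. Purify all 24 from unheated lysates on cobalt tips, elute at pH 7.4, and acidify only during reaction setup. Evidence for this effect is sparse, so spin aliquots after a mock assay and compare pellets with supernatants by SDS-PAGE. Then choose parents by their conversion of a known substrate at equal soluble enzyme concentrations.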